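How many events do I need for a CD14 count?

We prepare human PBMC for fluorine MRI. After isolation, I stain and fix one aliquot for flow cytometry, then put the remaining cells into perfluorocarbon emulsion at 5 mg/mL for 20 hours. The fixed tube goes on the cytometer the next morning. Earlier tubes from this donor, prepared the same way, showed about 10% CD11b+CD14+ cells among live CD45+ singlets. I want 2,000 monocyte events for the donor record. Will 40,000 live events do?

Best answer: The usual calculation divides the target count by the expected frequency, and its weakness is that the frequency may not survive whatever you do to the cells. That matters when PBMC are harvested after a night in perfluorocarbon emulsion. Measured monocytes can then fall to around a tenth of their unlabeled frequency despite good viability, possibly because they stick to the flask or lose surface CD14.

Your aliquot, however, is stained and fixed before the emulsion is added. Those cells never meet the label, and your 10% estimate comes from tubes handled identically, so the ordinary calculation holds.

You need 2,000 / 0.10 = 20,000 live CD45+ singlets. Acquiring 40,000 should give about 4,000 monocytes, a comfortable allowance for variation between blood draws. Divide 40,000 by your viability and by the fraction you normally retain through staining and gating to find how many cells to stain, and go ahead. Enter the result in the donor record as the composition of the starting material.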